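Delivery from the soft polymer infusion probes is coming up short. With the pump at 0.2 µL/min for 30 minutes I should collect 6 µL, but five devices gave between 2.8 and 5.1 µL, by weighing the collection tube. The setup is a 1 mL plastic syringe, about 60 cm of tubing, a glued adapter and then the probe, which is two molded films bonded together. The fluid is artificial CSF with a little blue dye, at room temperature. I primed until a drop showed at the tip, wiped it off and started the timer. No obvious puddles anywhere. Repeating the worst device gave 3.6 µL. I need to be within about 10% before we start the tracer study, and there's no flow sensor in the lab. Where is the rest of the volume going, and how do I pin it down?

My best bet is compliance: the plastic syringe, tubing and bubbles store volume while pressure builds. Evaporation comes next, then an adapter or seam leak too small to puddle. Check in this order:

- Leave 6 µL in your collection tube for 30 minutes and reweigh. If it loses mass, collect with the tip submerged in water under oil. You'll need a 0.01 mg balance.
- Collect three consecutive 30-minute samples. Rising volumes, or flow after stopping, indicate compliance.
- If delivery stays low, remove the probe. A continuing shortfall implicates the pump or syringe diameter setting. Otherwise, wipe the joints with white tissue during flow, looking for blue. If they're dry, section the worst probe. Soft channels can flatten during bonding or when wet, raising the pressure and so the stored volume.

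For the study, use a 25 to 50 µL gastight syringe, short PEEK tubing and filtered, degassed fluid, and run until flow stabilizes before timing.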